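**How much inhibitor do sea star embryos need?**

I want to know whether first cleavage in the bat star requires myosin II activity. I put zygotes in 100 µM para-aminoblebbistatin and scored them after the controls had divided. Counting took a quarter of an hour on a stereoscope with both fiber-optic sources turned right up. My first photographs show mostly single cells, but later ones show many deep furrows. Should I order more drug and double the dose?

**Best answer**

Test your lighting before changing the dose. This drug is described as photostable, yet in the urchin *Strongylocentrotus purpuratus*, 5–7 minutes of intense white fiber-optic light can undo a 100 µM block without washout. Furrows start promptly and can finish division. Your count lasted longer than that, so it may have made an effective dose look weak.

I would repeat the experiment this way.

1. Add the stock while vortexing rapidly to reach 100 µM. The urchin recipe uses calcium-free seawater, so confirm that your embryos cleave in it.
2. Treat well before cleavage. About 60 minutes ahead suits that urchin at 10–15°C, and you should adjust for your species.
3. Put the culture under foil, away from the stereoscope. Follow timing in separate siblings given only solvent.
4. For each count, remove 200–300 µL, look briefly with dim transmitted light, and discard it. For lengthy scoring, fix unexposed embryos under dim light first.
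5. Allow for minor shape changes. Arrested urchins elongate, flatten or constrict slightly about 20–30 minutes after controls divide, and eventually have two nuclei because nuclear cycles continue with a delay.
6. After your controls cleave, photograph a small treated sample, give it 5–7 minutes at full brightness with the drug present, and photograph it again. Score furrows and completed divisions separately.
7. Compare it with treated siblings held dark at the same temperature, watching for lamp heating. Try several exposures to learn how long you can safely look.

If only the lit embryos cleave, your viewing conditions explain the escape. If the dark ones also cleave, revisit mixing, timing and dose.

That comparison matters because the evidence is qualitative and limited to one urchin species. Light appears to inactivate the drug, but heating has not been excluded, and sea stars may respond differently.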